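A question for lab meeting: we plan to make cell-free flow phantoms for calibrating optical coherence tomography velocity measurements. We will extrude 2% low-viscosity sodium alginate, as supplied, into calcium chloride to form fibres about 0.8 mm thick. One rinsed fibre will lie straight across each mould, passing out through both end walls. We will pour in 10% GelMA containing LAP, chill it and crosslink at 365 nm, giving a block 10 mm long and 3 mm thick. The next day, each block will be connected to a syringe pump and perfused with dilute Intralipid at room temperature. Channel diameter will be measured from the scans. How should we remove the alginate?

The fibre is unmodified alginate held together by calcium, while the surrounding GelMA will be held together by covalent bonds. Removing calcium should therefore liquefy one and leave the other intact. Both fibre ends are exposed, the channel is only 10 mm long, and there are no cells to protect.

LAP generates radicals throughout the mould, but alginate as supplied has no methacrylate groups, so it should not join the network appreciably. Chilling sets the gelatin physically, which helps preserve the channel shape and does nothing to fix the fibre permanently. Gelatin can associate with negatively charged alginate, but salt and mildly alkaline conditions weaken that attraction, and a thin residual film would hardly obstruct a 0.8 mm bore.

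Calcium could also destabilise Intralipid, whose droplets rely on surface charge to stay apart. However, the fibre is rinsed, and chelation followed by flushing should remove the remainder. EDTA brings its own salt load and may change how much the GelMA swells, but diameter comes from the scans, so a stable size change will not bias the calibration.

Access looks easy as well. The chelator can enter through both ends and through roughly a millimetre of gel above and below, which should take hours. The fibre holds only about five microlitres, so a bath of several millilitres provides a large excess. Low-viscosity alginate should then flow out readily, whereas pulling the intact fibre could score the wall.

I would soak each demoulded block overnight in about 10 mL of 50 mM EDTA at pH 7.5 to 8, at room temperature with gentle rocking, then flush the channel slowly with calcium-free buffer. I would let it equilibrate in the buffer used to dilute the Intralipid before measuring, and confirm on the first scan that the scattering fluid fills the lumen from end to end. I am quite confident that this ordinary treatment will be enough.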